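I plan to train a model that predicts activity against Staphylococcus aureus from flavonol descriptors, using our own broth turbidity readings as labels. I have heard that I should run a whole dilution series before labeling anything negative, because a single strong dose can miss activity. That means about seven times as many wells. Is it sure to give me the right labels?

It works for finding low-dose activity within the range you test, but the labels will belong to your strain and conditions.

The wells are worth spending. With kaempferol, quercetin and galangin, broth cultures of a reference S. aureus strain stay clear at the minimum inhibitory concentration (MIC) and turn turbid at two to four times that dose. One strong dose would teach your model that such compounds are negatives. A series catches them whatever causes the reversal.

It won't turn every negative into a positive: some clinical isolates grow in kaempferol throughout the range. Labs also get different results for the same compound, so check each on your strain instead of borrowing published labels.

Run triplicate twofold steps from 8 to 512 µg/mL, with growth controls, solvent controls and cell-free blanks at each dose. Read all wells at 20–24 h, subtract the blanks, and confirm any reversal by counting colonies. Label a compound active if any dose prevents growth, store its MIC and any growth above it separately, and label the rest "inactive at 8–512 µg/mL."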